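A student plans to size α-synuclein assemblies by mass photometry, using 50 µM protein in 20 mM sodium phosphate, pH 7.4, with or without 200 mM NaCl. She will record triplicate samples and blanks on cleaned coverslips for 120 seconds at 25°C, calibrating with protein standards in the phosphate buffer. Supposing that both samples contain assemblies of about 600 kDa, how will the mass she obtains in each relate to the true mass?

Mass photometry measures interference between light reflected from the coverslip and light scattered by a landing particle. The contrast is proportional to mass and depends on the refractive index difference between protein and solution.

Salt could therefore shift the calibration, but 200 mM NaCl raises the index by only about 0.002, against a protein-to-buffer difference of roughly 0.1 to 0.2. The resulting error is at most roughly 1–2%, or about 10 kDa, within the usual measurement uncertainty of a few percent. The 14.5 kDa monomers are too small to be counted individually and contribute background noise.

She should obtain approximately the true mass, about 600 kDa, in both samples.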